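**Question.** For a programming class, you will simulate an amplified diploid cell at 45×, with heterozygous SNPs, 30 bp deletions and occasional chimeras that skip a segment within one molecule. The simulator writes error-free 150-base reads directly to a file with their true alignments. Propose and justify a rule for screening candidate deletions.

**Model answer.** The natural rule demands perfect linkage to one SNP allele. Absolute requirements are risky whenever real cases can fail them, as when a mass spectrometry intensity filter discards faint but real ions.

Failure here would require a read from a deleted haplotype to look like reference. In experimental data, mismapping and mis-clipping supply such reads, costing about 30% of true deletions and justifying an allowance of one. These reads, however, arrive without errors and correctly aligned, so neither process occurs.

Use the strict rule. Keep candidates with at least two supporting reads on one haplotype, no reference reads on that haplotype, and no supporting reads on the other.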